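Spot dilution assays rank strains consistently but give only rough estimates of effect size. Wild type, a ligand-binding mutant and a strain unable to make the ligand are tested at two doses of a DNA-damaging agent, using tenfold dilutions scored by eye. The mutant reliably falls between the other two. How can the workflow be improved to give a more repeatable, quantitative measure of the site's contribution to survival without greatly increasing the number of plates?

Count colonies instead of scoring the last visible spot. Tenfold endpoints hide severalfold differences, whereas counts give you a surviving fraction from about the same number of plates.

- Standardize the input. Grow cultures to the same exponential-phase density, and use plates of equal volume and age, since many damaging agents decay.
- Make the spots countable. Use your existing results to choose three or four threefold dilutions around each endpoint. Spot 10 µL and tilt a square plate to run the drops into tracks, aiming for 20 to 100 colonies.
- Put all three strains on every plate, including the untreated control. Count blind, allowing time for slow colonies to appear.
- Replicate across days. Four independent experiments at zero, low and high dose need about 12 to 24 plates in total.

Divide treated by untreated CFU for each culture, then analyze log survival with strain, dose and their interaction, using day as a block. Report the mutant's fold loss of survival with a confidence interval. The log difference between wild type and mutant, divided by that between wild type and the ligand-free strain, estimates the site's share of the ligand's protection, provided the mutation abolishes binding and otherwise leaves the protein intact.

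Measure binding, since a partly working site could also give intermediate survival. If this is E. coli RNA polymerase's ppGpp Site 1, the traditional allele (β′ R362A R417A K615A, ωΔ2-5) spares most guanine contacts and can understate the site's share, possibly through residual binding. Include β′ K615A I619A D622A Q623A, which removes base recognition, and test binding in elongation complexes.

If colonies on the agent are too small or uneven to count, treat for a fixed time in liquid, wash, and plate on plain agar.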